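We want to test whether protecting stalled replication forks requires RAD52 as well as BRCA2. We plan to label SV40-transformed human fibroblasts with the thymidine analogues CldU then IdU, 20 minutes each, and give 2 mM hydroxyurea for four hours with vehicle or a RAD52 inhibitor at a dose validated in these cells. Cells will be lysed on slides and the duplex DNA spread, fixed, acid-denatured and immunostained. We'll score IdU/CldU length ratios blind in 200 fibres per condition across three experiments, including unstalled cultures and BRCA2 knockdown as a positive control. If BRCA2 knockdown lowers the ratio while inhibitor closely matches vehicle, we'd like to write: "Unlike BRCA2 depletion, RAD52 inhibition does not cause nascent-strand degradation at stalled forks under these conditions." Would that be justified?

That sentence depends on whether degradation could occur while leaving the ratio unchanged. At roughly 1 to 2 kb per minute, your IdU tracts should span 20 to 40 kb. With 200 fibres per condition and three consistent experiments, losing a quarter of that should be visible, although losing a few hundred bases would not be. That is an ordinary sensitivity limit. The validated dose addresses inactive inhibitor, unstalled cultures establish the baseline, and BRCA2 knockdown would show that four hours allows extensive loss.

The next question is what has to disappear for a tract to shorten. Each fork makes two labelled nascent strands, leading and lagging, one in each sister duplex. Lysis on a slide does not thoroughly remove protein or ensure that the sisters separate, so they can be expected often to lie together. Each is about 2 nm wide, against an optical resolution of about 250 nm, and the pair would appear as one fibre. Acid denaturation after fixation exposes the label without moving them apart.

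Suppose RAD52 inhibition allowed 10 kb to be removed from only one nascent strand of a 30 kb tract. The intact sister would still display the full 30 kb. The affected stretch would be about half as bright, but you are scoring length, so the ratio would match vehicle despite substantial degradation. Where sisters lie together, shortening requires loss from both strands.

The BRCA2 control does not close this gap, because it shows that you can detect the kind of degradation that shortens tracts. Scoring more paired fibres would not help either. There is no evidence here that RAD52 inhibition causes loss from only one strand, but leading and lagging strands present different ends and gaps to nucleases, so it is a credible outcome. It would also mean that RAD52 does protect forks, reversing your conclusion.

The sentence is therefore not justified as written. Run the experiment as planned and, if you get that result, give the confidence interval for the difference from vehicle and write: "Unlike BRCA2 depletion, RAD52 inhibition did not detectably shorten nascent DNA tracts at stalled forks under these conditions. This assay does not exclude degradation confined to one of the two nascent strands."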